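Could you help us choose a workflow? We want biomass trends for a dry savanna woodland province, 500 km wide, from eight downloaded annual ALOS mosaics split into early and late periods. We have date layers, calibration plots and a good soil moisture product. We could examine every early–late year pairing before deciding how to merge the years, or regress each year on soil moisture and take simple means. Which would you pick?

Consider the history of those pixels. They were collected on different days and then worked into a single product. Removing a nuisance by regression requires that it still track your predictor, and processing upstream can loosen that relationship without eliminating the nuisance.

For you, the nuisance is an offset between satellite paths. If a wet early pass stays in the mean, its whole strip will typically appear to lose wood, although the map is labelled as corrected.

I would take your first route. Stripes in annual ALOS mosaics can correlate poorly with soil moisture, probably partly because of provider adjustments that you cannot easily undo. The accuracy advantage has not been quantified, but screening does not depend on that correlation.

Aggregate to one hectare and calculate annual percentage change for every pairing. Inside a window covering three or four paths, group pixels by days between acquisitions. For each group, take both outer quartiles and the fraction of wooded pixels exceeding the median of all pairs. Flag any group outside the 10th–90th percentiles on any of these. Step the window by a third, mask areas flagged in most windows, and merge the years in proportion to their surviving pairs.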